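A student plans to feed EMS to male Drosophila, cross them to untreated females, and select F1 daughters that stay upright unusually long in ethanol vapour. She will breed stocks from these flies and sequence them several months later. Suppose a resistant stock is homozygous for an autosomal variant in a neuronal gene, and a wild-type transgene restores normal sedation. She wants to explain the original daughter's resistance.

**1. What does the rescue leave unanswered?**

It does not show that one mutant copy was enough in the founder. Two recessive mutations in different genes can imitate a dominant allele when both are heterozygous, as happens for iodide survival in C. elegans. A stock can then keep one and drop the other. Because that loss is inferred from just one worm isolate, she should regard it as an open possibility in flies.

**2. Which flies should she sequence, and which variants should she keep?**

She should save and sequence the earliest descendants, before further crossing, and retain heterozygous variants. Waiting months gives a partner time to disappear, and a homozygous filter hides one that is still segregating.

**3. Which experiment decides whether one gene is the whole answer?**

She should introduce the variant into unmutagenized flies by CRISPR and test heterozygous and homozygous females at the original ethanol exposure. Resistance in homozygotes alone calls for a partner search, followed by comparison of double and single heterozygotes. She should credit the neuronal gene alone only when the engineered heterozygotes reproduce the founder's resistance.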